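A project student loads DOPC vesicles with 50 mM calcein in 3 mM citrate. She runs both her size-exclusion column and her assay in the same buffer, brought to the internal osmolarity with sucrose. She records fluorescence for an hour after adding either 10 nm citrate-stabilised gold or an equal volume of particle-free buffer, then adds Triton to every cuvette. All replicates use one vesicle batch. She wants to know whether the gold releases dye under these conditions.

**Question 1. Is her comparison with a buffer blank sufficient?**

Yes. That comparison can mislead when NaCl balances the calcein and release is then blamed on particles alone. Citrate-stabilised gold can make fluid phosphocholine vesicles leak in 100 mM NaCl while causing negligible leakage in low salt. Since salt by itself leaves the blank flat, revealing the joint effect takes a repeat with a non-ionic osmolyte.

Her vesicles, however, were both purified and assayed in sucrose with dilute buffer. There is no added NaCl to replace, so she can analyse the data she has.

**Question 2. How should she calculate release?**

First, she confirms that the gold replicates share one particle-to-lipid ratio and corrects for any dilution by Triton. Second, she compares free calcein with and without gold to check for quenching, which may prove negligible. Third, she calculates at each time point:

Percentage release = 100 × (F − Fblank)/(FTriton − Fblank).

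Here F is the signal with gold, Fblank is the blank at the same time, and FTriton is the signal after complete lysis. Finally, she plots release against time and judges any rise against the scatter among replicates.

**Question 3. What may she conclude?**

A reproducible rise above the blank would mean that her gold preparation releases calcein from DOPC vesicles in buffered sucrose. A flat curve, which is the expected outcome for these materials, would mean that it causes no detectable release at this dose within an hour. She should report either result as it stands and name the medium.

A flat curve would not show that the particles ignore the membrane, because small gold particles can bind and bend a bilayer without letting dye out. Binding would need a separate measurement, such as electron microscopy, but her question about release is already answered.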